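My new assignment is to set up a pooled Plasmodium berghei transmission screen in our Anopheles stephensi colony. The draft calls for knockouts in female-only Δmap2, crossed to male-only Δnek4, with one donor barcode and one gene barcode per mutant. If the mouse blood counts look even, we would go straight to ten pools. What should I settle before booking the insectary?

Blood cannot clear this donor. In Anopheles coluzzii, the same cross leaves Δmap2's barcode below the expected 50% and highly variable in oocysts and sporozoites, despite steady blood values. Should that carry over to A. stephensi, ten pools could yield doubtful hits. I'll choose Δhap2, accepting that genes rescued by the male's copy will escape detection. In a small replicated pilot, I'll count oocysts and divide donor reads by all barcode reads in day 12 midguts and day 21 glands. I'll book once oocysts are plentiful and shares stay near half.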